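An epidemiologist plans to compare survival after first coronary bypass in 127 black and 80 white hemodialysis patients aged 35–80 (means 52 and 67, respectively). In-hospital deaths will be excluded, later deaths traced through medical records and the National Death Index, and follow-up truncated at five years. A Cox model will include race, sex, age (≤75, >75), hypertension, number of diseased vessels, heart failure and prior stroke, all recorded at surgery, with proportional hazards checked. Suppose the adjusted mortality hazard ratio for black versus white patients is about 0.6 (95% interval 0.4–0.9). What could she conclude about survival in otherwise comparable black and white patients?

Adjustment by broad age categories works in cohorts where the groups have similar ages within each category. The Cox model treats everyone in a category as having the same age-related risk, so any remaining age difference can pass into the race coefficient.

This cohort lacks that balance. With means of 52 and 67 and an upper limit of 80, nearly all black patients and most white patients will be 75 or younger. Within that category, the groups probably still differ by roughly 12 to 14 years. As a rough estimate, mortality on dialysis rises by 3 to 4% per year of age, so being 13 years younger would alone give a hazard ratio of about 0.6 to 0.7. That is essentially the whole supposed effect. The comorbidity terms would recover only part of the age difference, and a proportional hazards check would not expose it.

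Excluding in-hospital deaths could also select hardier survivors unequally. This would require a substantial difference in operative mortality to explain the result, and its main consequence is to restrict the conclusion to patients discharged alive.

She could not conclude that black patients survive longer than otherwise comparable white patients. The likeliest reading is that much or all of the advantage reflects their younger age. She should refit with continuous age, preferably a simple spline, and check the result within the age range where both groups are well represented. The hazard ratio will probably move towards 1, with an interval that includes it.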